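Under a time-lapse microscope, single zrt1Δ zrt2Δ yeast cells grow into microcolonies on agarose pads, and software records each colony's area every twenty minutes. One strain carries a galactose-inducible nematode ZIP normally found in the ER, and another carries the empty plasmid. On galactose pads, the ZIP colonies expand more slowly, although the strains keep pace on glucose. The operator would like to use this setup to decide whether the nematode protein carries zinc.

**Question 1. Does slow expansion mean that the protein is merely toxic, or that the ER is short of zinc?**

Neither conclusion follows, and the result should be logged as unresolved. An ER ZIP lowers luminal zinc and raises cytosolic zinc in the same act. Although one expects uptake mutants to welcome that zinc, it can apparently reach levels that hold them back.

**Question 2. Which pads should be prepared next, and how are they scored?**

Give priority to galactose pads with 20 µM TPEN, alongside solvent-only pads. TPEN crosses membranes, while EDTA acts mainly outside. Image both strains on each, and cut the dose if control colonies falter. Calculate each early expansion rate as ln(final area/initial area) divided by elapsed time.

Rescue means that ZIP colonies expand faster with TPEN than without it. Inspect those absolute rates, because a ZIP-to-control ratio also rises when the control slows. True rescue implicates cytosolic excess, as chelation should not ease a folding burden or refill the ER.

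Pads with 3 mM ZnCl₂ are a useful extra, and weaker doses may show no effect. Further slowing backs up rescue but is ambiguous alone, since ailing cells often tolerate a second stress badly. Faster expansion would favor ER depletion. If both treatments do nothing, transport remains undecided.

**Question 3. What can be claimed, and what would strengthen it?**

Rescue is "consistent with zinc transport into the cytosol." For more support, induce liquid cultures and look for two decreases relative to the empty plasmid. ZRT1 promoter-luciferase should drop as cytosolic zinc climbs. Alkaline phosphatase should drop as secretory zinc falls, which is measured with p-nitrophenyl phosphate at 405 nm using equal lysate protein. The latter does not identify what limits growth.

These indirect signs are known from just one transporter and do not establish localization. Because TPEN also captures other metals, test zinc add-back, and image a transport-dead mutant too.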